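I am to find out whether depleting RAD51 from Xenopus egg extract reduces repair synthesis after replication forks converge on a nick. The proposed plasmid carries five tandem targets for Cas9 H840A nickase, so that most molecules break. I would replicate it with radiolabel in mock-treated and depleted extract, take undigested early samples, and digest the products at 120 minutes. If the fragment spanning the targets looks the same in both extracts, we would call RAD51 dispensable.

A depletion can only reduce repair that I can see in the mock. In egg extract, forks converging on five H840A targets collapse efficiently but show no detectable completion of synthesis, so matching lanes would say nothing about RAD51.

Before spending antibody, I will run the array beside a one-target plasmid, each with a nuclease-dead control. One target collapses inefficiently in this extract but gives detectable, highly variable synthesis, so I need several independent runs.

From the early linear and circular monomer signals, L and C, I get the collapsed fraction f = 2L/(L + C). At 120 minutes, I normalize the target fragment to one Cas9 cannot nick, and then to the nuclease-dead reaction. No repair predicts 1 − f/2, adjusted for replication efficiency. Only signal above that counts, and I will characterize any shifted bands before calling repair absent.

The array stays only if it clearly beats that baseline and matches one target per collapse. Otherwise, I will do the depletion with five enzyme-free nicks protected from resealing by Tet repressor, which give control-level synthesis in egg extract.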